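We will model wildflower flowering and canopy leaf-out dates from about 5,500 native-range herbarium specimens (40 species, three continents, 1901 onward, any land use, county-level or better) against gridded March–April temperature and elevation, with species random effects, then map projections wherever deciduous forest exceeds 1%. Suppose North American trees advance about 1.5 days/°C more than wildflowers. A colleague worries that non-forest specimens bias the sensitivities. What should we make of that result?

I first want to separate a shift in date from a shift in slope. A plant on a warm roadside may flower earlier than one in nearby woods, but a steady offset mostly changes the intercept. To bias days per degree, land use must alter the response itself or covary with gridded temperature. Both are possible, since canopies buffer temperature and urban warming has grown since 1901. To bias the comparison, though, the effect must also differ between trees and wildflowers.

How large would it need to be? If roughly half the specimens came from outside forest, the tree–wildflower gap there would have to be about 3 days/°C for a true forest gap of zero to average out at 1.5. That is comparable to the entire sensitivity of many spring plants. If a typical sensitivity is roughly 3 to 5 days/°C, even a 10–20% distortion confined to one group in those specimens shifts the pooled gap by only about 0.15 to 0.5 days/°C. Spring wildflowers also develop largely before the canopy closes, when buffering is weaker, and woodland species recorded in developed areas were often collected in woodlots or before clearance.

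I also wonder about county-level locations, which give imperfect temperatures, especially in mountains. That error tends to flatten both slopes, so unless location quality differs sharply between the groups, it is more likely to shrink the gap than create it.

I would take the result at face value, subject to its interval: North American canopy leaf-out is more temperature-sensitive than wildflower flowering, implying about 4.5 fewer days between flowering and leaf-out under 3°C of warming if the responses remain linear. Applying it to deciduous forests is reasonable. A refit using only forest specimens would answer my colleague cheaply, and I expect a similar gap with wider uncertainty.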